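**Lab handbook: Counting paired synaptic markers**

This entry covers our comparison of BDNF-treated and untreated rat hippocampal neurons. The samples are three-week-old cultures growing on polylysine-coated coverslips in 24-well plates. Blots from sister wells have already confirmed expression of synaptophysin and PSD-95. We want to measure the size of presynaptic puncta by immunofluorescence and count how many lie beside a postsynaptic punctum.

Use ordinary formaldehyde fixation. Formaldehyde causes clumping when isolated synaptosomes are fixed in suspension, where unrelated particles can meet and become joined into false synapses. These neurons are already attached to glass, and their terminals are held in place. There is therefore no reason to change fixative.

1. Remove the medium and immediately add 4% formaldehyde with 4% sucrose in PBS, working in a fume hood. Leave it for 10–15 minutes at room temperature. This crosslinks proteins where they lie, while longer exposure can mask epitopes.
2. Rinse three times with PBS to remove the fixative. Pipette against the well wall, because a direct stream can lift neurites.
3. Apply 50 mM glycine in PBS for 10 minutes to reduce background from residual aldehydes.
4. Permeabilize with 0.1% Triton X-100 for 10 minutes, because the antibodies must reach intracellular targets.
5. Block with 3% BSA for one hour to limit nonspecific binding.
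6. Incubate overnight at 4°C with validated synaptophysin and PSD-95 antibodies from different host species, so that they can be detected separately. Include single-stained and no-primary coverslips to reveal bleed-through and background.
7. Wash three times, add cross-adsorbed fluorescent secondary antibodies for one hour in the dark, and wash again. Mount in antifade medium to slow bleaching.
8. Collect confocal stacks with identical settings for both treatments. Avoid saturation, which makes puncta look larger.
9. Measure size and pairing with one threshold rule and one distance criterion, blind to treatment. Repeat the pairing count with one channel shifted slightly along the dendrite, since crowded puncta can be neighbors by chance.
10. Summarize the results by independent culture, because puncta on one coverslip are not independent replicates.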